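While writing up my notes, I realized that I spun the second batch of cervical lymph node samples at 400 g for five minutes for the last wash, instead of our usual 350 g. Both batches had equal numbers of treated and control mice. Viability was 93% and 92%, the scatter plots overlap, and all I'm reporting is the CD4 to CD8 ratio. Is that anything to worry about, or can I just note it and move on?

You can note it and move on. Both 350 g and 400 g for five minutes are routine spins for lymphocytes, and a difference that small in one wash is not expected to favor CD4 or CD8 cells.

Your viability and scatter show no sign of harm, and any slight change in overall recovery would cancel out in a ratio. With treated and control mice balanced across both batches, the spin speed also can't masquerade as a treatment effect. There is no need to repeat or exclude anything.

For your notebook, something like this is enough: "Batch 2 final wash was 400 g for 5 min instead of 350 g. Groups were balanced across batches, and viability (93% and 92%) and scatter were comparable." Then analyze the two batches as you had planned.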